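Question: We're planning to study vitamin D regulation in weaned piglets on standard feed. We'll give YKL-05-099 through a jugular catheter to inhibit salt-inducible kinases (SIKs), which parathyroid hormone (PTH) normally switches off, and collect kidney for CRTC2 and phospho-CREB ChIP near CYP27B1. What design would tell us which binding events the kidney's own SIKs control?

Best answer: You're inhibiting one component of a system in which several feed your readout. If the inhibitor also moves another, you see only their combined effect. Nanoparticle researchers meet this with fucoidan: it blocks a macrophage uptake receptor, but can also boost uptake of uncoated particles, nobody knows why, and the boost can conceal the block.

In a piglet, the second contributor could be the parathyroid glands. Their hormone would add to your signal, so you might conclude that kidney SIKs govern CREB phosphorylation when they don't.

Mice given YKL-05-099 can show higher serum PTH and, probably through it, much more enhancer phospho-CREB. With the unrelated SK-124, CRTC2 can arrive without either change. Even the mouse reports disagree, so treat this as something to test in pigs. Pilot both drugs against vehicle, drawing blood for PTH and the suppressing hormone FGF23 from half an hour to a day, including one hour, three hours and your harvest time. Then run ChIP with both, plus a separately timed PTH control. Trust shared effects most, and confirm CRTC2 recruitment before believing a negative phospho-CREB result.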